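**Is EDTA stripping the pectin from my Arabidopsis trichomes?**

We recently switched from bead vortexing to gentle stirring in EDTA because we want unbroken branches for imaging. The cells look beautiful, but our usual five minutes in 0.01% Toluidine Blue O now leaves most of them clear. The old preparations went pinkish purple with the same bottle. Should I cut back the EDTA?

**Best answer:** First leave them in the dye for an hour in the dark. Stirred trichomes generally stay pale at five minutes and turn pinkish purple later. Your beads probably damaged the walls and sped up dye entry, although that mechanism hasn't been proved.

To settle your own timing, try 5, 30, 60 and 120 minutes and see when the positive fraction stops climbing. Also put some cells in Ruthenium Red, where red walls indicate pectin. Suspect stripping only if both that stain and the long incubation are weak, and verify it chemically.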